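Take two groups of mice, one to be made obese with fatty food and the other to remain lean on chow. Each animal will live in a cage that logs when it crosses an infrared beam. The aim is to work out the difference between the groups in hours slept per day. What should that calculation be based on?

Beam records register only movement. Time scored from pauses is therefore P = S + Q − M, where S is true sleep, Q is waking scored as sleep, and M is missed sleep.

Subtracting lean from obese gives ΔP = ΔS + ΔQ − ΔM. Thus ΔP = 0 implies equal sleep only if the net errors match.

That assumption is unsafe: in diet-induced obese males, pause scoring fails to recover the one to two extra daily hours known from EEG. Obtain ΔS directly by EEG/EMG in identically housed groups, and report beam counts as locomotor activity.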